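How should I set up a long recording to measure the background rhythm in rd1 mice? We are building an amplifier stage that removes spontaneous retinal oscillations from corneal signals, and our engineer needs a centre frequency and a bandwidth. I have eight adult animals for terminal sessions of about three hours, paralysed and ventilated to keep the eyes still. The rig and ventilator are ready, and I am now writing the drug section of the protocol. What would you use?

Use intraperitoneal ketamine (87.5 mg/kg) with xylazine (10 mg/kg). Urethane is tempting for long sessions, but it slows the rd1 rhythm to about 7-8 Hz and narrows it to roughly 1 Hz, so your filter would be too low and too narrow. Under ketamine/xylazine, expect 10-15 Hz, as in isolated retina, and a width near 5 Hz, even with paralysis and ventilation. Establish a top-up schedule in unparalysed mice, then monitor heart rate throughout paralysis. The evidence comes from few animals, none awake, so keep the filter tunable.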